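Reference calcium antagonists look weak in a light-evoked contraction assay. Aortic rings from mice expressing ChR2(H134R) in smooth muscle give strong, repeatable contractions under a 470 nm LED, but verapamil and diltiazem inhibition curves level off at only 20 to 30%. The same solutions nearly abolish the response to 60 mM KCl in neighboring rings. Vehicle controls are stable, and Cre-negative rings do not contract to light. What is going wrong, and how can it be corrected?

Most likely, the light is bypassing the L-type channels. ChR2 conducts some calcium, and strong, sustained illumination appears to admit enough to contract the ring almost fully, perhaps helped by sodium loading and reverse Na/Ca exchange. Your KCl results show that the drugs work, and Cre-negative rings cannot reveal an artifact that needs ChR2.

Run a light-response curve, roughly 0.01 to 7 mW/mm² at the tissue, in paired rings with vehicle or 1 µM isradipine or nifedipine. Sample densely below 0.2, allowing about seven minutes of continuous light to reach each plateau. Good block in dim light that disappears as intensity rises points to overdriving. Work below the highest intensity giving about 95% block, accepting submaximal force. In aorta, start near 0.05 mW/mm², though the limit varies with line and rig. Stay below about 0.1 unless you have checked intracellular pH, because ChR2 also conducts protons and brighter light can alkalinize the cells. Raise bath potassium to 10 to 15 mM if contractions become too small, then recheck block.

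A less likely contributor is state dependence, since both drugs block better during sustained depolarization. Preincubate for 30 minutes with regular dim exposures, and if inhibition deepens with successive exposures, wait for it to plateau.

If resistance persists, test calcium-free buffer with 0.5 mM EGTA briefly. A surviving contraction implicates store release, while its loss supports influx through another route. If no light setting gives good block, measure antagonist potency with KCl and keep the optical assay for relaxants acting downstream.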